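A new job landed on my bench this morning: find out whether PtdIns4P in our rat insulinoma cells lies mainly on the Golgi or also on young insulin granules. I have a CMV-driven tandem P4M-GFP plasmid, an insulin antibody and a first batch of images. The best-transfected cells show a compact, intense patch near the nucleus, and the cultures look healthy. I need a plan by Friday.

Before naming that patch, I need to know whether it exists without the sensor. In Toxoplasma, heavily expressed P4M can generate a Golgi-like spot that is really a heap of small vesicles full of granule cargo, while growth carries on as usual. I cannot assume insulinoma cells respond the same way, but healthy cultures will not settle it, and a tandem domain should hold the lipid even harder.

Insulin gives me an independent readout. I will compare its staining in sensor-free cells, sensor-expressing cells and cells carrying non-binding P4M K568A. The mutant's own diffuse glow would tell me little, since it would miss native and induced structures alike. What matters is whether insulin bunches up specifically with the binding sensor, especially as brightness rises.

For the map itself, I will switch to a single weak binder such as GOLPH3, group cells by total fluorescence and keep the range where insulin looks undisturbed. A TGN38 co-stain will locate the trans-Golgi. Any insulin-rich patch that appears only with the sensor gets written up as induced.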